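When does getting the same answer twice tell you very little?

Consider rabbit antibodies tested for their ability to slow parasite growth. Retesting stored samples can reproduce their potency, yet fresh rabbits given the same vaccine may yield a different value. Nobody knows why, and further assays of the old samples would never reveal the difference.

Or consider a bead carrying opposing molecular motors, held on a filament. It can tug one way repeatedly, probably because only one patch of its surface stays within reach. Let it tumble and replace it, and it may tug the other way. In both cases, the repeats preserve something that influences the outcome.

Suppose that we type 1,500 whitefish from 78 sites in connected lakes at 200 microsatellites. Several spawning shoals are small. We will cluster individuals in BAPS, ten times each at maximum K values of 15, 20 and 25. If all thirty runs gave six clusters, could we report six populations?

The settings span a narrow range, so any error common to that range would pass unnoticed. The cases match in logic, though their mechanisms need not.

| Case | Repeated | Held fixed | Revealing change |
|---|---|---|---|
| Antibodies | Assays | Cohort | New rabbits |
| Bead | Pulls | Placement | Tumbling |
| Whitefish | Searches | Coarse start | Much finer start |

In BAPS, maximum K limits the starting partition as well as the final count. Small, weakly differentiated shoals may therefore be missed at all three ceilings, making six an undercount. Test it as follows.

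- Cluster whole sites in ten runs at K = 30, and save the best log marginal likelihood.
- Compare the six-cluster score, using identical fish, loci and model. If it is lower, the search missed a solution that was available to it.
- Increase the individual ceiling to 100, 300, 500 and 800. A plateau below the site score is not convergence.
- Report the best partition once its score matches or surpasses the site score and has stopped improving.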